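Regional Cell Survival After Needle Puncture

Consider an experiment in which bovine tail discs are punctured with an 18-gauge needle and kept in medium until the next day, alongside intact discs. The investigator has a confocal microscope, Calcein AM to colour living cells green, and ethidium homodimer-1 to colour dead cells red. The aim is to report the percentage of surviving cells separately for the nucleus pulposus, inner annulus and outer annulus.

The matrix must be loosened before these dyes are applied. Otherwise, even small fragments of healthy outer annulus may score around 3% instead of around 90%. Ethidium labels their dead cells, but most living cells remain dark, probably because Calcein AM penetrates poorly. Since the nucleus suffers less, the error resembles local injury.

Divide each region into bone-free 3–5 mm fragments. Incubate them in Collagenase P (1 mg/mL in serum-free, high-glucose DMEM), then in the dyes (6.3 µM Calcein AM and 0.8 µM ethidium homodimer-1 in serum-free DMEM, in the dark). Each incubation lasts 1 hour at 37°C. After two washes, immediately image at least three fields per fragment, avoiding scalpel damage. Express green cells as a percentage of green plus red.

Treat a freshly dissected disc and a killed disc identically, and use both to set exposure. The killed disc should approach zero, but only the fresh one can expose missed live cells. Require about 85% or more in all its regions. Validation remains limited, so also confirm that digestion does not lower red counts in killed tissue.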